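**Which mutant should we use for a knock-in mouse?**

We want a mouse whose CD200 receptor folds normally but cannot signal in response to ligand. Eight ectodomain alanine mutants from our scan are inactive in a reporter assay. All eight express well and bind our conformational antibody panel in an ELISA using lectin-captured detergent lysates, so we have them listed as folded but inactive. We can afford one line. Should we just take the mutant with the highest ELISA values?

I would first check the "folded" half of that label, because the interpretation of your mouse rests on it. Antibody binding can survive in solubilized, lectin-captured material while being broadly impaired in membrane-associated receptor. Some of your eight could be inactive because their structure is disturbed, and ranking the ELISA values would not reliably exclude them.

Run all eight by flow cytometry on fixed, permeabilized cells, alongside wild type and mock. Use the same panel, covering several independent sites, with both assays titrated into the linear range. Calculate 100 × (mutant − mock)/(wild type − mock), and confirm by tag or linear epitope that expression is at least about 40% of wild type. Flag a mutant in either assay if every conformational antibody falls below 50%, and replicate close calls.

Choose among mutants that retain binding in both formats, then confirm that your favorite reaches the cell surface. Treat format-dependent mutants as unresolved, since neither poor staining nor lost signaling proves misfolding. It is unclear how widespread such disagreement is, but checking costs far less than a mouse line.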